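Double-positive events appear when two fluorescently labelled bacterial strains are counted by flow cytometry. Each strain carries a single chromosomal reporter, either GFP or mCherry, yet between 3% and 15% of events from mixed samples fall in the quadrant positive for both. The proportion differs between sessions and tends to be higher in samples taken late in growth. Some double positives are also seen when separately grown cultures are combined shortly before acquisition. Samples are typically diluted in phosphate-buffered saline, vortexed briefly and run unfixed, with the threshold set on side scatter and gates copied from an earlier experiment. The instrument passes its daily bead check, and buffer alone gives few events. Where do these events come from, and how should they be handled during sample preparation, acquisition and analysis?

These are most likely two cells recorded as one event, either passing through the laser together (coincidence) or stuck together. Their appearance in freshly combined cultures argues against reporter transfer, and late cultures are both denser and often stickier.

To distinguish the causes, run a tenfold dilution series of one mixture at a fixed flow rate, plus each strain alone. Coincidence falls roughly in proportion to concentration, whereas aggregates leave a plateau and are visible by microscopy. Double positives in a single strain indicate spillover, autofluorescence, misplaced gates or carryover.

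For the next session, I'd make these changes:

- Dilute by measured OD to about a million cells per mL in filtered PBS. If clumps persist, add 1 mM EDTA and 0.01% Tween 20 and pipette vigorously. Brief bath sonication is the fallback, after checking that it preserves viable counts.
- Use the lowest flow rate, starting around 1,000 events per second or fewer, and run buffer between samples. Keep the side scatter threshold, provided it sits below the smallest cells, since bacteria often shrink in stationary phase.
- Set gates and compensation each session using unlabelled and single-colour cells at a matching growth stage. Beads check the instrument, but cannot show whether old gates still fit your cells.
- Gate singlets on side scatter width, or area against height. This only partly removes bacterial doublets, so dilution matters more.

Include a 1:1 mixture, combined after dilution and just before acquisition, as your baseline. Below about 1% double positives is a reasonable target.

When calculating strain ratios, count each remaining double positive as one cell of each strain, report their frequency, and check whether excluding them changes your conclusion. Same-colour pairs go unnoticed, so this correction is approximate, and samples near 15% are best diluted and rerun. If late cultures will not disperse, check the ratio by qPCR against the two reporters, because clumps bias colony counts too.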